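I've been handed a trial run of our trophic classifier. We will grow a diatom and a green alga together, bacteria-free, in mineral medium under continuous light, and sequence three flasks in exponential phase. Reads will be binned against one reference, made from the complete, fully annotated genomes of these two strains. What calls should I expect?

One reference shared by all replicates gives me pause. Repeats can't expose a fixed choice, as in vesicle fusion assays, where a reproducible signal can change when the probes swap populations.

In field samples, the database can decide the trophic call, probably because the reference lacks genes that the wild cells express. That requires a gap between reference and organism. Here I know everything in the flask, and have each strain's own full gene set. Another database could offer only the same genes or those of relatives.

I'll bin once, build the Pfam profiles, and apply the usual scaler and completeness rule. With light and no prey, I expect two phototrophic calls.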